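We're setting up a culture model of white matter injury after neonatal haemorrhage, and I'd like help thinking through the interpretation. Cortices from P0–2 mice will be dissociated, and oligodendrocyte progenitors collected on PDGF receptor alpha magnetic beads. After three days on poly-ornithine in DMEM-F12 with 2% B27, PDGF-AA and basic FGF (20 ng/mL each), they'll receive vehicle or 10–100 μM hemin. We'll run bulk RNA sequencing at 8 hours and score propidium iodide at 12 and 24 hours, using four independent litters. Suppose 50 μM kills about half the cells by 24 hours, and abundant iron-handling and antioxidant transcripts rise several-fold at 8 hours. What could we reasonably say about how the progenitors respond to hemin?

I picture a progenitor being dissociated, held on a magnet and plated. That is stressful, but it gets three days to recover, and PDGF-AA and FGF keep it dividing and largely undifferentiated. It should still be a progenitor when hemin arrives.

Could its neighbours be producing the signal? Some microglia, astrocytes or meningeal cells may survive sorting, but a few percent cannot account for half the culture dying. For a 5% contaminant to raise an abundant, evenly expressed transcript fourfold overall, it would need roughly sixtyfold induction. That is conceivable for an individual gene such as Hmox1, but unlikely across a whole abundant set. Olig2 staining and lineage markers in the sequencing would show the purity.

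Within minutes of dosing, the cell meets hemin partly bound to B27's albumin and cushioned by its antioxidants. That shifts the effective dose, but evidently doesn't prevent injury. Over the next hours, the cell takes up haem, releases its iron and switches on its defences. By eight hours some cells may already be lost, so am I just sequencing resistant survivors? Even losing half would enrich their transcripts only about twofold, and most death probably comes later.

I would conclude that these progenitors mount an early iron-handling and antioxidant response, consistent with haem loading and oxidative stress, and that 50 μM nevertheless kills about half by 24 hours in this medium. The bulk data won't show whether the strongest responders live or die, and calling the death ferroptosis would need rescue, for example with ferrostatin-1, plus evidence of lipid peroxidation.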